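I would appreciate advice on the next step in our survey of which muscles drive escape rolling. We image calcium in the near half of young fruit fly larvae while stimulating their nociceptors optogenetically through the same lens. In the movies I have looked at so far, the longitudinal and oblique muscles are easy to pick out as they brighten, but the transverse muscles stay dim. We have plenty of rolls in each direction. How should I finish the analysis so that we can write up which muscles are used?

Hold off on classifying the transverse muscles, because you have probably examined only part of their cycle. A larva rolls toward the side where its nociceptors are stimulated. With stimulation through your lens, roughly four movies in five will show muscles entering the bend, regardless of rotation direction. Transverse muscles can brighten near the stretched side, which you would see in the much scarcer relaxing views.

Begin by sorting every roll into contracting or relaxing views, and state both totals before exclusions. Then fill out the relaxing group. You can either collect about six rolls for each one you need or activate the Goro command neurons, which lie downstream and can expose both phases. These yields are only a guide, since the evidence comes from one preparation, so keep a running count.

Build a separate muscle table for each view, requiring both increased fluorescence and shortening for an active call. Quote onsets only from the contracting table. Until you have adequate relaxing views, describe the transverse muscles as undetected during the phase observed.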